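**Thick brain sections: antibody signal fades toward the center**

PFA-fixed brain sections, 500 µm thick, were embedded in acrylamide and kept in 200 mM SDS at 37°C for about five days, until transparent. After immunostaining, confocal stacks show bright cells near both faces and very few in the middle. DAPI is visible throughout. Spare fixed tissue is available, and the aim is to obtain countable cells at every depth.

The usual response is another few days in SDS to remove more lipid. This can make matters worse. Under these conditions, labeling is best after one to two days and is already shallower by three, probably because epitopes are damaged. Normal DAPI and bright surfaces do not exclude this.

**Remedy.** Clear spare sections from three animals for one, two or three days, changing nothing else. Wash, stain for only 18–24 hours to expose penetration differences, and image the full thickness with identical settings. Segment each plane and subtract mean intensity outside the mask from mean intensity inside it. Find the depth where this signal drops to half its maximum.

For each antibody, choose the time that gives deep labeling with good brightness, even if the tissue is still hazy. A dim, flat profile can mislead, because tissue with fewer epitopes consumes less antibody. Confirm that a full stain, about three days, reaches the center.

**Limits.** These timings rest on few antibodies, and results differ between labs, so let your own profiles decide.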